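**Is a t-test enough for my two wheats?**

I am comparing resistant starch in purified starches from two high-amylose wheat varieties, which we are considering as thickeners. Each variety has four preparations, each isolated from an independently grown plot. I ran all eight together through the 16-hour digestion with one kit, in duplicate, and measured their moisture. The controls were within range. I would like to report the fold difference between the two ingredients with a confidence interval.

**Best answer:** Resistant starch readings from wheat wholemeal can double with a change of pancreatic α-amylase lot, even though kit controls hold steady. The shift is uneven across flours, which is why a fold difference between wholemeals needs confirming with another lot.

Your samples are purified starches, however. The flour matrix suspected of causing that sensitivity has been removed, and purified starch appears essentially unaffected, although that evidence is thin. A second lot would let you check it, but nothing in your design calls for one. Go ahead with the t-test.

Convert the readings to dry weight and average the duplicates, leaving four independent values per variety. Take natural logarithms and run Welch's two-sample t-test. Exponentiate the difference between the mean logarithms, along with its 95% confidence limits, to obtain the fold difference and its interval. Note the enzyme lot in your methods as usual.

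Describe the result as a comparison of the isolated ingredients, since it does not tell you the ratio between the wholemeals they came from.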